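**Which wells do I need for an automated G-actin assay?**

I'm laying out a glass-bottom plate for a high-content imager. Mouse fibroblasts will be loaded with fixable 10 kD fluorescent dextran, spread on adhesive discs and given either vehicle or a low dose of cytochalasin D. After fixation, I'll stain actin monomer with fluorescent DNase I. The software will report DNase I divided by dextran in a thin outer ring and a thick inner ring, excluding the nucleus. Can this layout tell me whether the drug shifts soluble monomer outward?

**Best answer:** You also need wells extracted with detergent while the cells are alive, for both vehicle and drug. Dextran corrects for thickness, but DNase I also binds filament pointed ends, and division leaves off-target signal in place.

In cultured Aplysia growth cones, live extraction strips most staining from the thin periphery and leaves a larger share in the thick center. That pattern isn't established for fibroblasts, but if yours share it, your inner ring could overstate soluble monomer. A drug that alters filaments could also change the remainder and mimic redistribution.

1. Fix half the wells of each condition for 20 minutes in 4% formalin in a buffer suited to mammalian cells, then permeabilize.
2. Extract the others alive for 3–5 minutes. The marine recipe is 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA. It is roughly 1000 mOsm, so lower the osmolarity for fibroblasts.
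3. Wash those wells once in PIPES-based buffer and fix for 20 minutes in that buffer with 4% formalin.
4. Stain everything with 5 µg/mL fluorescent DNase I, image with identical settings and subtract background.
5. For each ring and condition, divide mean extracted DNase I intensity by mean fixed-first intensity.

If these fractions are small, or equal between rings, use the software's ratio. Otherwise, report them with it and repeat with longer extraction and a mitochondrial marker that survives detergent. Don't subtract a remainder that keeps falling, since washout may be incomplete. If it levels off and overlaps the marker, first try masking mitochondria in marker-labeled, fixed-first wells and recalculating. If it levels off elsewhere, call its source unknown and confirm the gradient with a second monomer probe.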